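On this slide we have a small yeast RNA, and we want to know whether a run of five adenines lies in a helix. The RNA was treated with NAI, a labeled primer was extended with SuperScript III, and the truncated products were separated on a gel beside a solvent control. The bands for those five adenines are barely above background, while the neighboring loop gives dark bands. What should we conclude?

A hurried verdict of "adenine just reports poorly" would throw away real structural evidence. That worry belongs to experiments in which TGIRT-III reads NAI adducts as mutations, where adenine can show the smallest increase of any base. Here we are measuring truncated products, and flexible adenines give strong NAI signals when you count stops. So subtract the control lane, normalize all the bases together, and read the gel normally. Those five adenines are probably constrained, which is consistent with their lying in a helix.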